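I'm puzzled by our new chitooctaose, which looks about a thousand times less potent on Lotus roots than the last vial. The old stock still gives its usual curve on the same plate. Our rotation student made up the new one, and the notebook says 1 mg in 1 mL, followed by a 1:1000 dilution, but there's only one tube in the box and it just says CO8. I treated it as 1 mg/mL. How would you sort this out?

The tube is most likely the 1:1000 dilution, so it holds 1 µg/mL and you've diluted it again. That matches both the notebook and the size of the shift, and the old stock's normal curve clears the roots and reagents.

Ask the student which solution went into the box and where the other tube is, and check neighbouring boxes and the fridge. Then replot your data assuming 1 µg/mL, which is about 0.6 µM. If the curves overlay, that is good support. For a bench check, run the mystery tube at 1:10, 1:30 and 1:100 alongside the old stock at about 60, 20 and 6 nM. Matching responses would confirm its effective strength, though not how it got that way.

The decisive test is a fresh stock from any remaining powder. If that behaves normally, the preparation was at fault. If it is also weak, look for undissolved material, since chitooctaose dissolves poorly, and try gentle warming and sonication at a lower concentration. Also check that the vial contains fully N-acetylated material, because "chitooctaose" is often the name for the deacetylated chitosan oligomer, which is far less active. If identity and solubility check out, send the supplier your comparison and request a replacement.

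Use the old stock meanwhile, and retire the ambiguous tube from quantitative work. Label new aliquots with concentration, date and initials.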